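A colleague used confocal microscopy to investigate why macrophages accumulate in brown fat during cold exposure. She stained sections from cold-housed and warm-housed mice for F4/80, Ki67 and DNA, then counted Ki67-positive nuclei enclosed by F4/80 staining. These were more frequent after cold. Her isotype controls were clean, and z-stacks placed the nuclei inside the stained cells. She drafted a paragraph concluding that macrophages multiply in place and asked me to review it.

The images support cycling in F4/80+ cells, but they leave the cell type open. Cold brown fat gains monocyte-derived dendritic cells that express F4/80, and a microscope includes them just as a cytometer does. Because the antibody is binding its true target, neither isotype controls nor finer optical sections can expose the mistake.

I recommended staining spare sections for Ki67 with CD64 and MerTK to identify cycling macrophages, and with CD11c, MHCII and CD209a to look for cycling monocyte-derived dendritic cells. Ideally these would share a multiplex panel with F4/80. She should assign identities with the Ki67 channel hidden, then score abundance and cycling for each type in each mouse. A macrophage claim requires an increase that survives removal of dendritic cells, preferably confirmed by a two-hour EdU pulse on day three or four.

Meanwhile, her paragraph should describe cycling "F4/80+ myeloid cells" without using them to explain macrophage accumulation. It should name dendritic cells as likely contributors, while acknowledging that this rests on transcripts from a single cold time point.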